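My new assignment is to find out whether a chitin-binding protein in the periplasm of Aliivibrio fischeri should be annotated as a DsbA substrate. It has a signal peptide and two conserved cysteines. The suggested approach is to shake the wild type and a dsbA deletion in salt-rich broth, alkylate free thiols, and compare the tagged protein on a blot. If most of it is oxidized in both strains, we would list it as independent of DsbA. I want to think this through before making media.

What catches my eye is that every culture would be aerated, and the readout is accumulated protein. In E. coli, that combination understates the role of DsbA for some substrates. OmpA stays substantially oxidized in a shaken mutant, yet is far less oxidized than in the wild type when grown with little oxygen. An exported protein with a cysteine pair and only a modest change is just the result I should distrust, and it is the one we propose to call independence. Taking more care to match the flasks would not expose the error.

I am borrowing this from an E. coli strain in minimal medium, and a marine symbiont in rich broth could well differ. So I will find out on a small scale.

1. I will grow each strain in two shaken flasks and in two 15 mL screw-cap tubes, filled until no air space remains. Broth and temperature stay the same, and I will match growth phase as closely as I can. The tubes stay shut until harvest, since oxygen during growth is the variable I care about.

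2. Each culture goes directly into ice-cold trichloroacetic acid at a final 10% (w/v), which means nine volumes of culture to one of 100% (w/v) stock. I will not spin the cells down first. Once they are in acid, lysis and trapping need no anaerobic chamber.

3. I will collect the precipitates, rinse them in cold acetone, and redissolve them in one batch of buffered SDS with AMS to tag free thiols.

4. All eight samples go on a nonreducing gel for blotting, with a reduced, alkylated sample to mark the shifted position.

5. For each lane, I will divide the oxidized band by the sum of both bands. Then I will subtract mutant from wild type, once for flasks and once for tubes.

If the tube difference is larger and the wild type holds its oxidation there, tubes become part of the main experiment. I will make enough broth for eight cultures and hold the annotation until I have both comparisons.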